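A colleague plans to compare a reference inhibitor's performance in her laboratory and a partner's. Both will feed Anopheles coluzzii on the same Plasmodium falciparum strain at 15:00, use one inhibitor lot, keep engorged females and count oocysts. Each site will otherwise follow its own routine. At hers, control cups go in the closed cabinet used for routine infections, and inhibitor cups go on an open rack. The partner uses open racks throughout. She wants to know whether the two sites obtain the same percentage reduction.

Each site's percentage comes from dividing the infection in treated cups by that in control cups, so anything that raises the controls alone is credited to the inhibitor. Dark enclosure can do that. When A. coluzzii are enclosed in darkness before, during and after a P. falciparum meal, more become infected, with more oocysts, than under standard lighting. The difference appears despite equal feeding times and no detectable difference in meal size. Her shared timetable therefore falls short, and selecting engorged females may not help.

As planned, her own estimate is confounded. The cabinet could make the inhibitor look stronger at her site and send both teams searching for a fault in the partner's technique. I would make these changes.

First, give inhibitor and control cups the same light and containers ahead of the feed, on the feeders and afterwards. This matters most. It is not known which stage is responsible, so none can be left to local habit.

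Second, wherever a site uses several racks or rooms, place both groups in each.

Third, agree on one regime for the whole comparison. Open racks will do if both sites' controls are infected well enough to reveal a reduction. If the afternoon controls are too weak, all cups should have three hours of prior darkness, foil while feeding and about 18 hours in an opaque box, followed by the usual 12 hours light and 12 hours dark. Expect only a partial remedy, with some feeds still weak.

Fourth, remember that the effect is established for one colony and one parasite strain in afternoon feeds. A site wanting to know how its own colony responds should split an untreated cohort between dark and normal conditions, feed the halves together from one culture, and compare the proportion infected and oocyst counts within each of several feeds.

I would approve the plan once both sites have written identical handling of the two groups into it.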